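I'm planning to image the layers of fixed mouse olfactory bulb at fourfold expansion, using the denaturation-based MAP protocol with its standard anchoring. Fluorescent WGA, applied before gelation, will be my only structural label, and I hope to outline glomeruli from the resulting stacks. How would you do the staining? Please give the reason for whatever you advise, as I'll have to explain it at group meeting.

Expect poor WGA retention, however bright the starting section. You get more signal with biotinylated WGA, then streptavidin acrylamide before gelation, and a biotin dye after denaturation.

The cause of the loss is unsettled. WGA may have too few lysines to anchor well, or it may anchor but lose its label during denaturation. Streptavidin acrylamide brings its own anchors and helps either way.

Outcomes vary among labs, so image adjacent sections at matched settings with your stain, this version, and this version without WGA. Switch if yours is too dim and this clearly exceeds both others.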